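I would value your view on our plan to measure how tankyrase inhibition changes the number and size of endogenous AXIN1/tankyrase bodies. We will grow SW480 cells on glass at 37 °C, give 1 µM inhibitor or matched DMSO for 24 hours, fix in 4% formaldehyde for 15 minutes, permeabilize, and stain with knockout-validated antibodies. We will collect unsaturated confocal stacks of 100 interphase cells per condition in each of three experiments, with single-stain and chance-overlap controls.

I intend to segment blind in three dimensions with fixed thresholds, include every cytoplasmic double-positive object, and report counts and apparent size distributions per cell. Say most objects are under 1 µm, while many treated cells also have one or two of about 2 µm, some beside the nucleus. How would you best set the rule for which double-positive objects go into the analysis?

The rule has to avoid selecting on the very things you are measuring. Inhibiting tankyrase slows the degradation of both AXIN1 and tankyrase, and both proteins polymerize. Over 24 hours, their bodies can grow or merge, so a few reaching 2 µm is a plausible part of the response. An upper size limit would remove objects mainly from treated cells and shrink the effect you want to report.

Could the large ones be something else? Both proteins can associate with centrosomes, and accumulated protein can also collect in aggresomes or autophagic compartments near the nucleus. Position cannot settle that, since an ordinary body can lie there too. The distinction would matter if you claimed that every object actively degrades β-catenin, but you are counting structures that contain both proteins, and these qualify wherever they formed. They also add only one or two to a cell's count and should barely move the median size where small objects predominate. They could dominate summed volume, but your distributions will show them openly as a tail.

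False double positives are already well covered. Knockout validation addresses antibody specificity, single stains reveal bleed-through, and the chance-overlap control handles coincidence in a more crowded cytoplasm. Restricting the analysis to interphase removes spindle poles, while fixing before permeabilization limits extraction. Several close bodies could blur into one, and brighter objects look larger at a fixed threshold, but unsaturated stacks limit the distortion, and “apparent size” fairly describes what remains.

I would therefore keep your rule. Include every cytoplasmic object that passes the fixed thresholds in both channels, with the same overlap criterion throughout and no exclusion for large size or nearness to the nucleus. Report the counts and distributions per cell as planned, comparing conditions with the three experiments as your replicates. I cannot tell from these stains whether the largest bodies function like the small ones, but I am confident that they belong in this measurement.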